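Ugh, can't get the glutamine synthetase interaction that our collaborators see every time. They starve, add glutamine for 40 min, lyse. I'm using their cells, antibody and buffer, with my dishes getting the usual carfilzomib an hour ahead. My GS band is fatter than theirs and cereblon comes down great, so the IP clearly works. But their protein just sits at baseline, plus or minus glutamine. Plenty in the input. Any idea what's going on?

My best bet is the carfilzomib, since it's the one step you've added to their protocol. Proteasome inhibition can weaken one interaction even while the bait and another partner look better. Leave it out. You're unlikely to lose much GS in 40 minutes, and your collaborators manage without it. If GS runs short, use more cells.

Cereblon recognizes GS before ubiquitination, so its recovery shows that the IP works without showing that later steps are intact. I'd consider these causes, in order:

1. Their protein may recognize ubiquitinated GS. Blocking the proteasome piles up conjugates that compete for ubiquitin-binding proteins, such as p97 adaptors, and drains the free ubiquitin needed for new chains. The partner would look normal in the input but be unavailable to GS. Omitting the drug should fix that.

2. The drug may be changing the glutamine response. Starved cells rely partly on the proteasome for amino acids, so inhibition adds stress just before your stimulus. Stabilizing an enzyme controlled by its own product might also disturb that feedback, though that's a guess. Use untreated dishes, because carfilzomib is irreversible and won't wash out.

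3. Your starvation may be incomplete, which matters if the drug-free dishes also fail. Match their starvation time, cell density and serum, especially whether it's dialyzed, and use fresh glutamine rather than GlutaMAX.

Run four dishes from one split, with DMSO or carfilzomib, each with and without glutamine for 40 minutes. Blot the inputs and IPs for GS, cereblon, their protein and ubiquitin, and quantify each partner relative to recovered GS. If the induced interaction returns only with DMSO, you have your answer. Keep the membrane above GS and take a long exposure, since a fat main band says little about the small ubiquitinated pool.

If it comes back, try 1 µM MLN4924 for an hour before glutamine. Losing the interaction while keeping cereblon would point to a need for cullin-dependent ubiquitination. For that same reason, don't use it as a substitute stabilizer.

If it stays at baseline, ask for their frozen starved and refed pellets and process them beside yours, which will separate a culture problem from an IP problem.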